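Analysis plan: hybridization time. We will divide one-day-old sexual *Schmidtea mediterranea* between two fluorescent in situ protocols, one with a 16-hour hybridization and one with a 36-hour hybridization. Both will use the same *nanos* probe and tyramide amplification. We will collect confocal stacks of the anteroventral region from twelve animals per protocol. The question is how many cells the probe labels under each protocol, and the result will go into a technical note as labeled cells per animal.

The endpoint will be the total number of *nanos*-labeled cells. That total would be a poor choice for a census of female germ cells. At this age and position, about 60% of *nanos*-positive cells have no detectable *piwi-1*, a marker of germ cells and neoblasts, and they most likely do not belong to the germline. A census would call for both probes, with double-positive and *nanos*-only cells listed apart.

Our question, however, concerns how many cells the probe labels and makes no claim about their identity. Every labeled cell belongs in the answer, and excluding those without *piwi-1* would discard part of the quantity we intend to measure.

We will use the same anatomical boundaries, imaging settings and scoring threshold for both protocols. A scorer blind to protocol will follow each cell through adjacent optical sections so that it is counted once. Each animal will contribute one value.

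We will therefore stain for *nanos* alone and report the difference in mean labeled cells per animal, with its confidence interval.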